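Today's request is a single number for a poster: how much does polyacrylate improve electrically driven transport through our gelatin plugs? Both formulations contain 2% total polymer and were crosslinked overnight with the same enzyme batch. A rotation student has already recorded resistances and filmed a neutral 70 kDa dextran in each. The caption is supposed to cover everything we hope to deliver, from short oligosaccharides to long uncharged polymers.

I should run 3 and 10 kDa dextrans alongside the 70 in both formulations and print one ratio per size. The existing movies may flatter the additive. Crosslinked gelatin, dilute as it is, can carry the big dextran at roughly half the mobility of the smallest, whereas a polyacrylate blend can carry it about 50% faster. Our oligosaccharides might therefore get only a third of the advertised fold improvement.

I'll use our delivery medium and three or more channels per formulation. For each tracer, I'll subtract the front's unpowered speed from its powered speed, timed over equal intervals, and divide by the field, which is current times resistance over length. Then I'll calculate S, large-tracer mobility over small-tracer mobility, for each gel. The poster gets a single number only if those two values match within error. Wherever the curves slope, the caption should say "tracer transport," since I cannot claim to have the fluid's velocity.

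This reversal has thin support and findings differ among labs, so I'll let our plugs show whether it applies.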